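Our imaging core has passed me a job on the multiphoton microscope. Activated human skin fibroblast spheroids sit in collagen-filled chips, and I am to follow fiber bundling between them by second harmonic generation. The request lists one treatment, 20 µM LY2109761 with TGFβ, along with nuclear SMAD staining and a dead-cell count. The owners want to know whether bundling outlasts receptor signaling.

Remodeling can fall and then rise again as this inhibitor's concentration increases, whichever microscope records it. Around 2 µM suppresses it, whereas 20 µM can trigger it through MEK–ERK without any TGFβ. My stains would still show silent SMAD and living cells, so I could mistake drug action for lasting activation. I will request chips at 0, 0.25, 0.74, 2.2, 6.7 and 20 µM, with matched solvent, both with and without TGFβ. Chips may shift the window, so bundling itself must guide my choice. Any dose that alone bundles more collagen than vehicle is out.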